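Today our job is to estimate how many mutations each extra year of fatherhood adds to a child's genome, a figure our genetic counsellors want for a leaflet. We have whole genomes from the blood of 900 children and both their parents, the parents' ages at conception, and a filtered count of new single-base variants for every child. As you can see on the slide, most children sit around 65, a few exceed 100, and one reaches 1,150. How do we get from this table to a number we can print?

A line fitted straight away could give the wrong slope, because that top child's count may consist mostly of inherited variants. Suppose a clone carrying a deletion has taken over a parent's blood. Variants on the deleted haplotype almost disappear from that parent's reads, yet the germline still transmits them, and the software calls them new. The child is truly heterozygous, so allele fractions near 0.5, confirmation in saliva and phasing to one parent settle nothing. Even parental depth can pass.

First, fit a negative binomial regression with an identity link: expected count = b0 + b1 × paternal age + b2 × maternal age. For N trios, test studentized residuals against a t distribution with N − 3 degrees of freedom at P < 0.05/N.

Second, and this matters most, plot each outlier's calls by position. True hypermutation scatters across the genome, whereas this artifact piles up in one region. A count near a thousand should make you suspicious, though too few cases are known to set a cutoff.

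Third, within any cluster, compare each parent's ratio of heterozygous to homozygous genotypes with other samples. Look for lost heterozygosity and stray alternate reads in the same parent, including at rejected calls. Reduced depth suggests deletion, but copy-neutral loss should mislead you equally.

Fourth, if unsure, test another tissue from that parent, where the variants should be heterozygous. Many should also be known polymorphisms, unless you filtered those out.

Fifth, mask the region. If the remainder fits the parents' ages, you have no evidence of a raised germline rate.

Sixth, drop artifactual and poor-quality trios and refit, since extreme counts can hide real outliers.

Only now interpret dispersed excesses. A significant parental skew, judged against the usual 77% paternal share, calls for examining signatures, preconception chemotherapy and biallelic repair defects. Balanced phasing with excess allele fractions below 0.4 suggests postzygotic mutation. For the leaflet, take b1 from the refitted model.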